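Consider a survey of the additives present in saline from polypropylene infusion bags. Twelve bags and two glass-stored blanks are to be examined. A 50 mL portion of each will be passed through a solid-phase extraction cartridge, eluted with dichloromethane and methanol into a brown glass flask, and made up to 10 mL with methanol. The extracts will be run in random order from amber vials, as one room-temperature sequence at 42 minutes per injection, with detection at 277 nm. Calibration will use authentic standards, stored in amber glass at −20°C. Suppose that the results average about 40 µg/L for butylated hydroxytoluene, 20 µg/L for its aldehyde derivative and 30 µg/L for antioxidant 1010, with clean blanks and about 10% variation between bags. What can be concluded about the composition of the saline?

Your fourteen injections take about ten hours, so I first wondered whether butylated hydroxytoluene (BHT) could oxidise to its aldehyde while waiting. To explain your aldehyde, roughly a third of the original BHT would have to convert. Hindered phenols react readily with radicals but only slowly with air, and amber glass excludes the damaging light. Methanol could transesterify antioxidant 1010, and dichloromethane can carry traces of acid, but neither should do much overnight at room temperature. Substantial ongoing conversion would also spread early and late injections by more than your 10%.

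The cartridge housing, frits, solvents and septa could contribute these same additives, but the blanks meet them all and are clean. Surfaces could instead remove some of the very hydrophobic 1010, which blanks cannot show. That would make its figure somewhat low without undermining its presence, and a spiked recovery would size the loss.

You can reasonably conclude that the bag-stored saline contains about 40 µg/L BHT, 20 µg/L of its aldehyde and 30 µg/L antioxidant 1010, uncorrected for recovery and consistent with migration from the packaging. The aldehyde was most likely there before extraction, having formed during manufacture, sterilisation or storage.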